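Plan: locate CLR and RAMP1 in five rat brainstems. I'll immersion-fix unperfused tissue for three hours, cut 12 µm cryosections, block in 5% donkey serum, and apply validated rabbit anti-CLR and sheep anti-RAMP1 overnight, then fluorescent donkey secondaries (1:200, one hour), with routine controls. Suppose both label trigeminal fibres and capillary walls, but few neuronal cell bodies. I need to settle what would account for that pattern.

I start with the fact that rodent brain staining usually assumes perfused tissue, with empty vessels and rapid, even fixation. These vessels still contain red cells and rat immunoglobulin, so autofluorescence or secondary antibody binding could outline capillaries. To explain the pattern, though, that background would have to approach the full staining intensity in both channels, and it would appear just as strongly without primaries. I take the routine controls to include that omission. Donkey serum reduces general sticking, although cross-adsorption against rat IgG is what prevents cross-reaction. If the omission sections are dark at matched exposure, I can dismiss this explanation, particularly when the signal follows the wall instead of filling the lumen.

Next I wonder whether three hours of immersion leaves deep cell bodies poorly preserved while favouring the superficial trigeminal tract. A rat brainstem is only a few millimetres thick, however, and both targets are membrane proteins that do not readily wash away. Fixation would have to remove neuronal staining while sparing neighbouring capillaries and fibres. That seems unlikely, and similar staining at the edge and centre would argue against it.

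The anatomy gives me a simpler account. Most trigeminal primary afferents have their cell bodies in the trigeminal ganglion, outside these sections, and send receptor proteins along their axons. Central neurons can also place receptors on their processes while holding little in the soma. Vascular cells are established sites of CLR expression, although endothelial CLR often partners RAMP2 to form an adrenomedullin receptor.

With clean controls, I would read the pattern as real localisation of CLR and RAMP1, mainly in trigeminal fibres and vessel walls, with little detectable protein in local neuronal cell bodies. Confocal overlap within the same structures would support CGRP receptors there, without proving that they are assembled and functional. The plan can stand.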